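Can a model find something that it has been told not to look for? People's memories of a dot's position drift towards certain regions of a picture. If an analyst fits a preset number of attracting points, neighbouring regions get merged and the fitted points land in the wrong places. In general, what is dictated to a model distorts what is asked of it.

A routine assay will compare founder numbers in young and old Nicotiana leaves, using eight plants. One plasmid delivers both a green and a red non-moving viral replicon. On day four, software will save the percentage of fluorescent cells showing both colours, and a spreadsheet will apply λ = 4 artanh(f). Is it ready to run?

Not yet, because this spreadsheet also dictates something. Its 50:50 colour share corresponds to the preset number of points, and λ to their fitted positions. Unequal shares produce fewer double-positive cells, so the bottleneck will look too tight, and a difference in share could pass for an effect of leaf age.

Linked replicons are delivered equally, but green may provide just 13–32% of founders, enough at worst to halve λ. The saved percentage cannot separate share from number, so estimate both.

1. Save green-only (G), red-only (R) and double-positive (B) counts for every leaf.
2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G).
3. Report λ = λg + λr and p = λg/λ for each age, with intervals from resampling whole plants.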